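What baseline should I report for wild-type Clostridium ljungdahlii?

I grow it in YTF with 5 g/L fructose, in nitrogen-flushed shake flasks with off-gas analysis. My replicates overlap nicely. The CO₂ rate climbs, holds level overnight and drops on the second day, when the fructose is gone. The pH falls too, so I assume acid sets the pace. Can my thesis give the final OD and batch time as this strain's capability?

The usual practice is to accept matching replicates and complete sugar consumption as proof of a good medium, but cells short of iron give you both. They keep fermenting at a steady rate while building little biomass. Your level rate with fructose remaining is the warning, since a culture limited only by carbon accelerates until a sharp drop.

Standard YTF is iron-limited for this organism. Expect it to take roughly twice as long and give a little under two thirds of the attainable biomass.

Before blaming acid, split one preculture between plain YTF and YTF with 20 µM iron(II), which is 5.6 mg/L iron(II) sulfate heptahydrate. Try a second iron salt at equal metal concentration to exclude a counter-ion effect. If the rate now rises until the fructose is gone, report OD and time from the supplemented flasks. If it still flattens, try other doses and nutrients, then pH and product inhibition.

The dose rests on limited evidence, so check it with your ingredient lots. State it in your thesis, because iron also shifts products from acetate towards ethanol.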